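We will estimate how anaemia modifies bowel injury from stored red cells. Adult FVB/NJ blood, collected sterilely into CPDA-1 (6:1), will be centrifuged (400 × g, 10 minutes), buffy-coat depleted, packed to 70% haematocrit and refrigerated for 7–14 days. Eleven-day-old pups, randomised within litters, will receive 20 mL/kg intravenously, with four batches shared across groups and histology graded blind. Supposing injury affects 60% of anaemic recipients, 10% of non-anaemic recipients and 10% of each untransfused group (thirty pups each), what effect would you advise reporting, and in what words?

Anything entering the blood at collection could travel to the pup, including endotoxin. To explain your result, though, it would have to reach active doses in most of four sterile, refrigerated batches, which is unlikely. Sharing batches also gives anaemic and non-anaemic recipients the same material, so unequal contamination cannot explain their difference.

Centrifugation and buffy-coat removal discard much of the plasma and many leukocytes, but some remain. During refrigeration, FVB red cells deteriorate relatively quickly, so pups will receive some free haemoglobin and many cells destined for rapid macrophage clearance. That could materially influence the effect's size, but it is part of the exposure being tested. It calls for naming the product precisely and leaves the comparison intact.

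Report the additive interaction: transfusion raises risk by 50 percentage points with anaemia and by zero without it, a difference of 50 points. A rough 95% interval is 24 to 76 points, before allowing for litter and batch. The corresponding risk ratios, 6 and 1, are secondary because each reference group has only three events.

I would write: “Anaemia increased susceptibility to bowel injury after transfusion of buffy-coat-depleted FVB/NJ red cells stored for 7–14 days. Injury occurred in 18/30 transfused versus 3/30 untransfused anaemic pups, and in 3/30 of each non-anaemic group (difference in risk differences, 50 percentage points; approximate 95% CI, 24–76).”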